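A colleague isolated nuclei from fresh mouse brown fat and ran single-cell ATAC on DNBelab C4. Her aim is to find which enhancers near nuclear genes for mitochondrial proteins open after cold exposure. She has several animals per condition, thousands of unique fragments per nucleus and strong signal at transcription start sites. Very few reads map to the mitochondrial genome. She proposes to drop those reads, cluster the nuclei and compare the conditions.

Her plan is sound. A low mitochondrial share is a problem when an experiment needs mitochondrial genotypes and chromatin from the same cells. Such work requires whole cells, and on C4 they should be fixed in cold methanol, because formaldehyde gives much poorer recovery, possibly through crosslinks that impede PCR.

Her targets, however, are enhancers of nuclear genes. The proteins end up in mitochondria, but all the DNA she needs to measure lies on the nuclear chromosomes. Isolating nuclei removes most mitochondrial DNA, so its scarcity is expected and leaves more sequencing for her question. Retaining it would only raise her costs.

She should remove the mitochondrial fragments, filter barcodes on unique fragment count and start site enrichment, and exclude doublets. She can then cluster the nuclei, identify the adipocytes and call peaks. For the comparison, she should sum counts by animal within each cell type and treat the animals as replicates. Nothing here calls for a new preparation.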